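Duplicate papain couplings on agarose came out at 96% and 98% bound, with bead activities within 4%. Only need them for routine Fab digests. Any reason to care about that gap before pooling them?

No, pool them. A two-point difference in binding and 4% in activity are both within normal scatter for these measurements, especially when pipetting a bead slurry.

Mix them gently, make up to a 50% slurry and store at 4 °C without freezing. Activate with fresh cysteine (about 20 mM, with EDTA, at pH 7) just before use, and let a small time course on your antibody set the digestion time for the whole pool.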